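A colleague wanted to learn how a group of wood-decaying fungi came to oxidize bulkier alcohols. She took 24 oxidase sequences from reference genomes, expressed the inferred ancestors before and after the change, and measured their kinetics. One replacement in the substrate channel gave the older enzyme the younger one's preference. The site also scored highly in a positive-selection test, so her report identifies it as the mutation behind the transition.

Her assay establishes sufficiency, but the replacement may never have occurred on that branch. Sparse sampling can collapse several later gains into one apparent ancient event, and the selection test uses the same sparse data. She should add all usable homologs, especially early-branching fungi within each lineage and close outgroups, then rebuild the tree and ancestors and count the residue's origins. It becomes the likely cause only if it remains on that branch and works in the revised older oxidase. Meanwhile, her report should call its timing provisional.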